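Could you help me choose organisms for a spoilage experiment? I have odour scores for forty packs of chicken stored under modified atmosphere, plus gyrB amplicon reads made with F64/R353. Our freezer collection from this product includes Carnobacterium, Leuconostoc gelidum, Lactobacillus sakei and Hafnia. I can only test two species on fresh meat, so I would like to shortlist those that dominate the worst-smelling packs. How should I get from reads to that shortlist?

The usual route is to retain gyrB matches and rank species, but that could select the wrong organisms. Your primers also amplify the paralogue parE, which provides most Carnobacterium and Leuconostoc reads. Removing it shrinks their counts severalfold, whereas L. sakei loses only about a third and Hafnia loses none. The latter two could top your list simply because of the filter.

First, return to the unfiltered sequences. Assign them against a combined gyrB and parE reference, labelled by gene and species, with several genomes per species.

Next, add each species' reads from both genes and divide by the pack's total for both genes. Do not halve anything, since the two targets do not contribute equally.

Then rank species by these proportions in the worst-smelling packs, and see which are also scarcer in acceptable packs.

Before choosing, check a mock community and run 16S or species-specific qPCR on a few packs. The summed counts are semiquantitative, can still understate Leuconostoc and may miss unfamiliar genera, so treat close rankings as ties.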